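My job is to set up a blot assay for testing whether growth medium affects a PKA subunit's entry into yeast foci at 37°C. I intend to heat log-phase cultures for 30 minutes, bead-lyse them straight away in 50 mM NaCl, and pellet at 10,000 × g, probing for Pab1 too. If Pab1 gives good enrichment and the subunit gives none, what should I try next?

I'd be tempted to trust the preparation because one component came through it. But procedures damage more than their intended target, and a resilient control can hide that. When protease is used to test what bacteria display on their surface, leaky cells can lose internal proteins while an anchored control survives, possibly because it is less exposed.

Pab1 could be just as uninformative about what lysis does to my subunit. I might abandon real recruitment as nonexistent, or raise the heat to 46°C and end up studying a different response.

Native fractionation can lose proteins from mild-heat foci even with Pab1 in the pellet, probably because they are less stably bound. So I'd stay at 37°C, confirm foci by microscopy, and crosslink half of each culture between stress and lysis: 1% formaldehyde, an hour in ice water, then 0.1 M glycine. That can recover such a protein, though the evidence is narrow. I'd reverse the crosslinks at 95°C for 20 minutes in sample buffer, and start comparing media only if enrichment exceeds that in fixed unstressed cells and Pyk1 stays soluble.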